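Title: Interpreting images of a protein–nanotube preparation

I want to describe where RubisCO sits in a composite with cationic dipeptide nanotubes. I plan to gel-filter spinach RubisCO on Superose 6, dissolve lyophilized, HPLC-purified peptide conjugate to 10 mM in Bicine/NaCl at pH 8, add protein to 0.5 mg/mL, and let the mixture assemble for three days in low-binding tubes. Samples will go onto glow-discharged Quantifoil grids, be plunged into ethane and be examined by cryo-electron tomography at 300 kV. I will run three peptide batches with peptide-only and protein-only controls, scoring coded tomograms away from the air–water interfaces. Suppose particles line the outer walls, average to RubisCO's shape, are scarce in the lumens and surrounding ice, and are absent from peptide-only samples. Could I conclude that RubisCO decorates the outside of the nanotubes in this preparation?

A RubisCO molecule in this mixture spends three days beside assembling cationic surfaces, a few seconds in a thinning film, and then is immobilized in ice. At pH 8 it should carry a net negative charge, so adsorption to the tubes is plausible. What matters is whether any step could create the proposed pattern without that association existing in solution.

During incubation, the enzyme could unfold or aggregate, particularly if residual acid from peptide purification lowered the pH. However, gel filtration removes initial aggregates, and badly damaged protein would not average to RubisCO's recognizable shape. The enzyme might lose activity while keeping that shape, but the claim concerns only location. Peptide clumps could also resemble particles, although they should then appear in peptide-only samples and would hardly reproduce a distinctive complex roughly 12 nm across.

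Blotting is the next opportunity for rearrangement. Free protein can strike the air–water interfaces repeatedly and stick there, so empty surrounding ice does not by itself show that nearly all the enzyme was bound. Yet this process would tend to remove protein from the interior, and it poorly explains particles lining submerged walls. Scoring away from the interfaces addresses that risk, while the protein-only grids show how free enzyme behaves. Modest evaporation is similarly unlikely to create a selective coating, and vitrification is too fast for ice crystals to push protein against the tubes.

The missing wedge blurs the tops and bottoms of tubes, but tomography should still distinguish inside from outside along their sides. Scarcity in the lumens could simply reflect restricted access, which would leave the description intact.

None of these risks is likely to produce the whole pattern across three batches, so the work should go ahead as planned. Given those observations, it would be reasonable to conclude with high confidence that RubisCO decorates the outside of the nanotubes in this preparation.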